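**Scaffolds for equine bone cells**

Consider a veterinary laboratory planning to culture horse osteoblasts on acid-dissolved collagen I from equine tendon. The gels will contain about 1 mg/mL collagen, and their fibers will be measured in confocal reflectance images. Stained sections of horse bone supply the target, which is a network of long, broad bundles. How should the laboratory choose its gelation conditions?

Most workers would first neutralize and warm the collagen, then try the cold room if the fibers looked too thin. Ordinary gelation of dilute collagen, however, yields a fine mesh. Gelation at 4 °C may also miss the target, though this is poorly established and best checked by imaging.

A better starting point is crowding with 8 kDa polyethylene glycol (PEG). At 100% fractional volume occupancy, it can assemble dilute rat-tail collagen into bundles sized like those of bone, while higher molecular weights give smaller fibers. Both the sizes and this ranking may shift with equine material.

A day's cell-free pilot tests the transfer. Mix neutralized 2.25 mg/mL collagen 1:1 with PBS containing 0, 200 or 400 mg/mL of 8 kDa PEG, for estimated occupancies of 0%, 50% and 100%. Set triplicates for an hour at 37 °C alongside the customary recipe, wash twice and image identically.

Choose PEG if well-dispersed bundles lie nearer the target, after checking viability and stiffness, which can increase about fivefold. If clumps or finer fibers appear, alter the concentration or use another approach.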